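Anyone staining schistosome larvae would assume that faint nerves need more protease to let the antibody through. Yet I read that digestion itself weakens nerve staining, probably by destroying the antibody's targets, even as cilia remain bright. I take from this that the step which makes something measurable can also make less of it.

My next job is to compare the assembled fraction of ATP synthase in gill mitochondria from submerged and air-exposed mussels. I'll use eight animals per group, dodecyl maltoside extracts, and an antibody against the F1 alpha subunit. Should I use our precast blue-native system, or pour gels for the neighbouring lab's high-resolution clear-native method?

Again I need an enabling treatment, this time to give complexes enough charge to migrate, and it may act beyond that purpose. Coomassie is my protease, and the junction between F1 and Fo is my nerve staining. Sharp bands from other complexes would reassure me no more than bright cilia. Nothing is digested here, but the dye can part that junction in mammalian enzyme. In mussels I can only suspect it. If it happens, I'd underestimate assembly and might report dye sensitivity as disassembly in air.

I'll take clear-native as the primary method, leaving Coomassie out and putting 0.05% deoxycholate with 0.02% dodecyl maltoside in the cathode buffer. A detergent comparison on our blue gels would never test the dye. I'll therefore split one extract per group between both systems, looking for F1 that appears only with Coomassie.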